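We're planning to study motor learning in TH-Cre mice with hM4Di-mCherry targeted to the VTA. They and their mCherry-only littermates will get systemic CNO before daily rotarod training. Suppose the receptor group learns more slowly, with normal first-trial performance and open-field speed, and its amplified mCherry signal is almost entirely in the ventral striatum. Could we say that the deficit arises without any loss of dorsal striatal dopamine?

Simple sluggishness is the first thing a referee would suspect, but normal speed and starting performance argue against it.

Your claim rests on an absence of label, and that label is tethered to a protein with destinations of its own. A blank region could then mean either that the cells send nothing there or that their processes hold too little of the protein to see.

If the second is true dorsally, CNO could lower dopamine there by quieting midbrain cell bodies. You would be ruling out a pathway that you might have inhibited.

This is a real possibility with hM4Di-mCherry, whose amplified staining can be more restricted than that of plain mCherry from a similar set of neurons. Protein transport probably explains the difference. Your supposed result shows only that receptor is hard to detect dorsally.

Stain the littermates' striata under identical conditions, provided that their vectors, injections and labeled cell bodies are comparable, and examine both groups for nigral expression. Regard everything reached by plain mCherry as possibly affected. To claim that dorsal dopamine is preserved, measure its release there with and without CNO. Otherwise, write that inhibition may have included both dorsal and ventral projections.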